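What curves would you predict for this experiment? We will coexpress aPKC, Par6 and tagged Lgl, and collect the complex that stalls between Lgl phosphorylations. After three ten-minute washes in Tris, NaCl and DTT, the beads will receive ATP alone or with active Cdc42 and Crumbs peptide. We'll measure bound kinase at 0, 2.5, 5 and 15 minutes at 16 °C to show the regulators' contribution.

Your sample spends half an hour in a solution that cannot replace anything it removes. Such steps can strip an unnoticed component, and the consequences then pass for biology. Heart explants in serum-free medium can seem spent after a protease harvest, for example, when the enzyme has probably just removed the coating that emerging cells need to grip.

A kinase that has just transferred phosphate holds ADP, and your washes probably remove much of it. ATP can then bypass the exchange step where the regulators seem to act. So expect both curves to plunge, with roughly four-fifths of the kinase gone within a few minutes even on ATP alone. The regulators will appear to contribute little.

Before blaming a lost cellular partner, restore the nucleotide. Preincubate half the washed beads with 10 µM ADP and 10 mM MgCl₂, and proceed without further washing. Add 100 µM ATP alone or with 1.4 µM active Cdc42, 100 µM GTPγS and 100 µM Crumbs peptide, and include a regulators-only control. On these beads, expect little release from ATP or regulators separately, and nearly complete release by 15 minutes when they are combined.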